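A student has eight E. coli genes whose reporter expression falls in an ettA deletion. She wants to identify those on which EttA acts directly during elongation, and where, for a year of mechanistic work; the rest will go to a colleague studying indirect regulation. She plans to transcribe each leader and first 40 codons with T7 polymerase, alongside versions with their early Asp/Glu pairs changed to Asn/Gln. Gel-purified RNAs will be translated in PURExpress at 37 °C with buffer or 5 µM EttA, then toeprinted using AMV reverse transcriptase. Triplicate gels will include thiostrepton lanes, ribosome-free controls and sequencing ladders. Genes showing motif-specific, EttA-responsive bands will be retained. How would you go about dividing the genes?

Dividing the genes this way makes a missing band as consequential as a visible one, so I need to consider what each would mean. At 5 µM, EttA exceeds the roughly 2 µM ribosomes in a typical reaction, making undersupply unlikely. Accumulated ADP could change its behaviour, but energy regeneration should cover a short incubation. Ribosome-free lanes identify RNA structure stops, and thiostrepton helps separate initiation from elongation. A motif-dependent band that responds to EttA would therefore be persuasive.

The timescales make a negative much weaker. At roughly one to a few codons per second, a ribosome crosses 40 codons in under a minute, whereas primer extension usually takes ten minutes or more. Toeprinting favours complexes that are abundant and stay put. Early acidic residues can instead destabilise a translating ribosome, causing it to split or drop its peptidyl-tRNA. If half the ribosomes aborted within seconds at such a motif, protein output would halve, yet almost nothing would remain there to block reverse transcriptase. EttA could directly prevent that loss without changing any visible elongation band, and none of the controls would expose the miss.

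A direct target could also fail her criterion because its sensitive site lies beyond codon 40 or involves other residues. Protein output would capture these cases, since it accumulates the effect over many rounds of translation. In a purified system, an EttA response is also hard to attribute to cellular regulators.

I would keep the toeprints and add one measurement before handing anything over: translate the original reporter fusions and their motif mutants in PURExpress with and without EttA, measuring output against an unaffected reporter. She should retain genes responding specifically in either assay, starting with those whose toeprints locate the site. Genes negative in both can go to her colleague as provisionally indirect. I am fairly confident that toeprints alone risk giving away direct targets, though I cannot say how many.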